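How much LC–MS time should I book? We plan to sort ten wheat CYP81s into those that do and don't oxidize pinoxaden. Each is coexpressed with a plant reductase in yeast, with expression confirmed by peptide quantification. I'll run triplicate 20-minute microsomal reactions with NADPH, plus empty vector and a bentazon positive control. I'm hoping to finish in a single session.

Most people would budget for repeating failed expression, but your peptide measurements cover that. What threatens the schedule is that every "doesn't" will come from one procedure, with nothing to show that it can detect the reaction you care about. An assay can work well for one substrate and stay silent for another, even when the enzyme accepts both.

Your bentazon control therefore says nothing about a pinoxaden blank. Some wheat CYP81s give no detectable pinoxaden product in microsomes, yet make small amounts in whole cells. The longer exposure might explain this, though that is untested. With a single session, you could file active enzymes under "doesn't", however well they are expressed.

Book two sessions. For the first, add no-NADPH reactions and, if you can get one, an enzyme known to oxidize pinoxaden. Unless that validates the microsomal assay, every negative needs whole-cell feeding before you call it inactive. Incubate induced cultures with pinoxaden for 24 hours alongside empty-vector yeast, then compare the supernatants for small oxidized-product peaks.

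Size the second session for all ten being negative. In triplicate, that is 33 samples with empty vector, or 36 with a pinoxaden positive control, which this format needs too. Leave time between bookings for growth, induction and the day of feeding.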